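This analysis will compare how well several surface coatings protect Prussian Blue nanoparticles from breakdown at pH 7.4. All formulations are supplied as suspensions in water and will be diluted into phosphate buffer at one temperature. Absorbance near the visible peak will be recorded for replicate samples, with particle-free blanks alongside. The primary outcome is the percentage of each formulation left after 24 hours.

The baseline for every sample will be its own reading in phosphate, taken within a minute of mixing. The outcome will be 100 × A(24 hours) / A(baseline), blank-corrected, at one wavelength and steady pH.

Readings in water will not be used as baselines. The move to pH 7.4 causes an almost instant, reversible blue shift and an absorbance drop of around 20%, which would be mistaken for breakdown. That size may not hold across coatings, so we will check each against an equal water dilution and apply no common correction factor.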